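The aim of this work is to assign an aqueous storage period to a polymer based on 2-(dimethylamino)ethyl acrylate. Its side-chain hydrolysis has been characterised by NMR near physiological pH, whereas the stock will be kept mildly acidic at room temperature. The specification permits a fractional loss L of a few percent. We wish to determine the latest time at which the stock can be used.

Rates will be measured at the storage pH, because this hydrolysis does not track bulk hydroxide. Between pH 7.4 and 5, expect roughly sevenfold initial and twentyfold later protection, rather than 250-fold. We will follow the released fraction x closely through the fast first day, then daily for at least a week. A two-segment fit of −ln(1 − x) against time will give rates k1 and k2 and breakpoint t1. The budget B equals −ln(1 − L) less existing hydrolysis. Storage ends at B/k1 when B ≤ k1·t1, and otherwise at t1 + (B − k1·t1)/k2.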